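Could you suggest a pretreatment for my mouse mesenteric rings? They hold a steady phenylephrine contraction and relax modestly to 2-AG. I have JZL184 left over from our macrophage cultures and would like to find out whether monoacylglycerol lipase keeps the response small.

Most people would borrow the culture concentration of 1–10 µM, but that may relax the rings by itself and imitate an enhanced 2-AG response. Start with 300 nM for 40 minutes. JZL184 binds covalently, so inhibition builds during the wait.

That ceiling comes from limited evidence in rat arteries, so check it in mice first. Give contracted rings either inhibitor or vehicle, without 2-AG, and record for as long as a complete curve takes. If the inhibitor lowers tone, use less. Topping up phenylephrine would only conceal the problem.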